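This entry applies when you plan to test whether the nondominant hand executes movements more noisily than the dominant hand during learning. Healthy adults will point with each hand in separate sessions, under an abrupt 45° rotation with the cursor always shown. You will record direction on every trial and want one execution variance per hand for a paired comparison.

1. Plot group-mean residual variance and lag-one autocovariance for each hand in 21-trial windows. Variance grows during adaptation, and an accompanying autocovariance increase suggests planning noise.

2. Fit fast planning variance as s² + κ²(m² + P), leaving slow planning variance at s² and estimating κ per hand. This step matters most. If noise really follows the fast state, a fit with one constant planning variance inflates execution variance, so a planning difference could pass for an execution difference.

3. Propagate m and P, the fast state's mean and variance, from the model and schedule only. Filtered estimates depend on observed movements and would define a different model.

4. Use a generalized Kalman filter with execution noise in the output and state update, because people correct their own slips. Verify its likelihood against the full output covariance calculation.

5. Refit with planning noise tied to recent error, since either driver remains plausible.

6. Overlay predictions on your plots, because AIC poorly distinguishes scaled planning noise from error-dependent execution noise. Run the paired test on estimates from a model that reproduces both curves.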